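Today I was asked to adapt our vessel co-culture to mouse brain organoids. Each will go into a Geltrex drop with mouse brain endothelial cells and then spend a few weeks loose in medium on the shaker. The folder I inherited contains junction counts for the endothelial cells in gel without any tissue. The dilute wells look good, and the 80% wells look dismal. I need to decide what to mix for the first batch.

My instinct is to copy the best well, but I need networks on the organoid, and the drop is just their transport. Cells that stay isolated in dense gel can still connect once it degrades and they meet tissue. I also need drops that last through shaking, for which 60% is already marginal. I will therefore start with four volumes of Geltrex to one of cell suspension, giving 80%. That figure comes from limited human work, so I will test it alongside 70% and 90% on shaken mouse organoids, scoring intact drops and surface CD31 networks.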